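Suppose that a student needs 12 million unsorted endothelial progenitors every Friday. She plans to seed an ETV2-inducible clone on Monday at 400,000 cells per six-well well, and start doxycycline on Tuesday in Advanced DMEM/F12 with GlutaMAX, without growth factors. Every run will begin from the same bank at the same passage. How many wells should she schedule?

Drift between weeks is a natural concern, but the fixed bank and passage control it.

Her calculation rests instead on a light seeding and an enriched medium, both typical of a different differentiation method. Borrowed conditions bring assumptions about growth and purity that may fail when the driver of differentiation changes.

With ETV2 as the sole driver, this medium yields roughly 30% CD31+CD144+ cells, probably partly because it contains insulin. Extra wells would only supply more of a mixture.

She should first change to plain, insulin-free DMEM/F12, and seed about 2 million cells per well so that Tuesday's monolayer is nearly confluent. After a rinse, daily feeds with 1 µg/mL doxycycline should give over 95% purity by Friday, but fewer cells than were plated. A pilot then supplies the yield: viable cells harvested, multiplied by the double-positive fraction, divided by cells seeded. If that were 0.5, each well would provide a million progenitors, and she would schedule twelve wells plus spares.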